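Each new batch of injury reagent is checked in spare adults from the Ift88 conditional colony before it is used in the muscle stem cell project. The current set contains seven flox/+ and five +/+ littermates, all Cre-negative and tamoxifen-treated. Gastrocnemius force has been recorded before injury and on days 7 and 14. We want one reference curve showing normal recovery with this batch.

Discarding the flox/+ mice as partly impaired would waste seven valid animals. Ciliation and regeneration can fall when Cre deletes one Ift88 allele in adult muscle stem cells, but these mice have no Cre.

1. Confirm Cre status in the records, because an unrecombined floxed allele still works.
2. Pool all twelve mice, because each retains two functional copies.
3. Divide each force reading by that animal's baseline to allow for differences in starting strength.
4. Plot the mean and standard deviation for each day, so that later batches can be compared with this one.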